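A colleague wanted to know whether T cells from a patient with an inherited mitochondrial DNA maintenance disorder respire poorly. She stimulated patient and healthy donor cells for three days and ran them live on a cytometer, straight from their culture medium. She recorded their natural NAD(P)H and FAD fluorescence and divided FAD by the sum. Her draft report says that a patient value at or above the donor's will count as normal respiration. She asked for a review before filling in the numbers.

That rule could pass defective cells as healthy. It assumes that NADH builds up whenever respiration slows, as it does just after an inhibitor is added. Yet activated mouse B cells with a lasting fault in mitochondrial DNA replication keep NAD(P)H near resting levels. Their FAD/(NAD(P)H+FAD) exceeds that of controls although they respire less. The evidence is limited and laboratories disagree, so she must establish the direction in human T cells herself.

The essential additions are unstimulated cells, controlled glucose and an oligomycin challenge. I would repeat the run this way.

1. Prepare resting and stimulated cells from both people, and gate equivalent subsets. This reveals whether the patient's cells gain NAD(P)H on activation.
2. Hold aliquots in assay medium with or without glucose for 45–60 minutes, and keep the acquisition temperature steady.
3. Excite at 355 nm, reading NAD(P)H at 450/50 and FAD at 560/40. Verify that the antibodies affect neither. Report both medians beside the ratio.
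4. Take a baseline, add oligomycin titrated around 10 µM, and read until stable. NAD(P)H climbs in respiring cells. A high ratio with little movement points to a defect.
5. Follow with about 5 µM FCCP, which should undo the donor's rise. If rotenone and antimycin A come next, use 1 µM each and read repeatedly, since defective cells may briefly overshoot.
6. Give a separate starved aliquot 10 mM glucose. More NAD(P)H and a lower ratio mean that glucose is still usable. Cells compensating through glycolysis may respond more strongly.
7. Measure oxygen consumption before drawing a conclusion, because the ratio cannot rank patient against donor.

Her report should also avoid claims about NADH versus NADPH, or a depleted versus an oxidized pool, unless she adds biochemical assays.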